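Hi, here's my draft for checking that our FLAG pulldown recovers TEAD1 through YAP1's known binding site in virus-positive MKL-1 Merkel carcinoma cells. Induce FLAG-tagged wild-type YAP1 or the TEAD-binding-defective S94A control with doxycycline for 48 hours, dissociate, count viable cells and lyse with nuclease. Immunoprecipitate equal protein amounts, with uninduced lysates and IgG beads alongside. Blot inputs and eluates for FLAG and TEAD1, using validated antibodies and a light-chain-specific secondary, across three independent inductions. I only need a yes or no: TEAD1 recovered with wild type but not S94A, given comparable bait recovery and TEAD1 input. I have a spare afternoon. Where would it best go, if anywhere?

TEAD1 runs near 50 kDa, where antibody heavy chain could obscure it or mimic a band in every eluate. The light-chain-specific secondary addresses that problem, and the validated antibodies support the identity of the bands. Because TEAD1 binds DNA, it could also accompany YAP1 on shared chromatin fragments. Nuclease reduces such bridging, and indiscriminate carryover would be expected to appear with S94A too. Sticking to beads or to the FLAG antibody would show in the IgG and uninduced controls.

The cell line raises a more particular concern. Virus-positive Merkel carcinoma cells generally express little YAP1, and forcing its expression for 48 hours could slow growth or alter TEAD1 abundance in ways that S94A does not. Unequal recovery might then reflect unequal starting material. However, viable cells are counted, protein amounts are matched, and the interpretation is explicitly conditional on comparable TEAD1 input. Any substantial imbalance, or too little TEAD1 to detect, would be visible on the planned blots. Likewise, a poorly expressed or poorly captured mutant could not pass for a binding defect, because FLAG is measured in both inputs and eluates. The tendency of MKL-1 cells to clump is handled by dissociation before counting.

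Association could occur after lysis, and co-immunoprecipitation alone does not prove direct contact. Neither limitation affects the question, which is whether this pulldown recovers TEAD1 in a manner dependent on an already known interface. Serine 94 lies in that interface, so the mutant supplies the relevant comparison, and three independent inductions will show whether the contrast repeats. A reciprocal pulldown or an induction time course would add work without changing how that contrast is read.

Reproducible TEAD1 recovery with wild type, background signal with S94A, and comparable bait and input would justify a yes. The spare afternoon is not needed for this experiment, which should be run as drafted.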